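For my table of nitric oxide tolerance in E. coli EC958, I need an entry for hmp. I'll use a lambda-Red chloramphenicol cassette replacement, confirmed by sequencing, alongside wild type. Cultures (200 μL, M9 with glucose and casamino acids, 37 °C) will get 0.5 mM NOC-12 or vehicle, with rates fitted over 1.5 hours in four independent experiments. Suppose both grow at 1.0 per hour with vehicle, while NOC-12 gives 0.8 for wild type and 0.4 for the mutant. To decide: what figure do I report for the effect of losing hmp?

Let's imagine the table entry turns out wrong despite correct sequencing and normal vehicle growth. What could those checks have missed? We would need a change outside the sequenced replacement, or an effect of the cassette on a neighbour, that is silent normally but halves growth under NO.

We can take the neighbours first. The hmp gene is transcribed on its own, with glyA pointing away from it and glnB on the opposite strand, so there is no downstream operon to interrupt. Cassette transcription could still nudge a neighbour, but casamino acids ease demands on amino acid and nitrogen metabolism, and vehicle growth is unchanged. A secondary mutation from recombineering is possible too, and repeating cultures of one clone wouldn't expose it. However, it would have to happen to cause strong, NO-specific sensitivity. Against that, we have deliberately removed the main aerobic NO-detoxifying enzyme, which readily explains the result. Complementation would be useful confirmation, but a construction artefact is unlikely.

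We might also ask whether the NO ran out before the fit ended. NOC-12 releases it with a half-life on the order of an hour or two at 37 °C, so exposure continues through our window. The fitted rates are averages for that dose and period, which is what the table needs.

Now we normalise each strain to its vehicle. Wild type retains 0.8/1.0, or 80%, of its growth rate, and the mutant retains 0.4/1.0, or 40%. The effect of losing hmp is 0.4/0.8, so we report a relative NO tolerance of 0.50, meaning a 50% lower growth rate than wild type under 0.5 mM NOC-12 over 1.5 hours, with no defect in vehicle. We can list the underlying inhibition, 60% versus 20%, alongside it and take the uncertainty from the four experiments' ratios.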